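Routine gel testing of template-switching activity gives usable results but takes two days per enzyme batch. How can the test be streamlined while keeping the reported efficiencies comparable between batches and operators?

I would reduce the routine test to a fixed, two-time-point assay on a small denaturing gel, with a reference enzyme run alongside every batch. With a fluorescent primer and direct scanning of the wet gel, this should fit into about half a day. If you currently use radiolabel, dropping the drying and overnight exposure is probably the biggest saving.

Choose the times from one full time course of a good batch. Take one at roughly a third to half of the plateau, where differences in activity show, and one at the plateau. An endpoint alone can pass a weak batch. Check that a twofold enzyme dilution lowers the early signal, and reduce the enzyme concentration if it doesn't.

Prepare large lots of annealed substrate, acceptor, buffer and dNTPs, and freeze them in single-use aliquots. Store the reference enzyme the same way at −80 °C. Run each batch and the reference in duplicate at matched protein concentration and glycerol content, with no-acceptor and no-enzyme controls. Strip tubes and a multichannel pipette keep timing consistent. Stop with SDS and EDTA, digest with proteinase K for 15 minutes, and heat in formamide. Keep that digestion, because bound enzyme can trap product in the wells. A precast 10 or 15% urea minigel usually resolves the products in under an hour.

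Have everyone use the same band boxes and background subtraction on unsaturated scans. Define efficiency as switched product divided by switched plus donor-length product, and report both the raw value and its ratio to the reference on that gel. Record the fraction of primer extended too, since it separates poor polymerase activity from poor switching. Measure the product box in the no-acceptor lane as well, since group II intron enzymes, at least, can make similar-sized products by jumping to another donor. If that signal is appreciable, report efficiency as an upper bound on switching to the acceptor, unless you sequence the band to find its acceptor-containing share.

Before changing over, run three or so batches, including a weak or diluted one, by both methods with two operators, and set acceptance limits from that scatter. Keep the full assay for borderline results. If you test dozens of batches, capillary electrophoresis of the same fluorescent products is worth setting up.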